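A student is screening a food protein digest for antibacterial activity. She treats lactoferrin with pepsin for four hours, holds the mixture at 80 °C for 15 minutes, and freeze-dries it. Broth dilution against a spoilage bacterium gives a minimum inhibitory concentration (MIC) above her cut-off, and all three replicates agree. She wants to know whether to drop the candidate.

An MIC reflects everything done to a digest, including how the enzyme was stopped.

**1. Why is rejection premature?**

Stopping pepsin with heat can leave a lactoferrin digest roughly twentyfold weaker than stopping it at pH 8.0. Her replicates were all heated, so their agreement cannot expose the loss. Evidence for its size is narrow, and she cannot simply divide by twenty.

**2. Doesn't lactoferricin survive heating?**

It does, but a crude digest may contain little of that peptide. Activity may depend on larger fragments or cooperating peptides that heat could damage, although this mechanism is unproven.

**3. What should she do?**

She should split a fresh digest, heat one half, and gradually stir 1 M NaOH into the other until it holds at pH 8.0. After matching final pH and salt, she should measure both MICs with the same endpoint and divide heated by unheated. A ratio of at least four across independent digests suggests real loss, while two is within assay noise. She should judge the candidate only after seeing the unheated result.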